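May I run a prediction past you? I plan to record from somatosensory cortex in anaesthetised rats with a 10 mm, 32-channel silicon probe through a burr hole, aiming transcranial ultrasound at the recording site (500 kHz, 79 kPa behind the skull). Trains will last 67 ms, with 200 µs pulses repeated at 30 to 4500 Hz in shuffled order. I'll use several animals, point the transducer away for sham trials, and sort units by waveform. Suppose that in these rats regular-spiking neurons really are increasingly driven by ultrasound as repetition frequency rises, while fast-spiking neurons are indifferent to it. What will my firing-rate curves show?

You should see regular-spiking rates climb with repetition frequency, while fast-spiking rates and shams stay roughly flat.

I did wonder whether the probe could vibrate and stimulate nearby cells, since pointing the transducer away wouldn't control for that. But 79 kPa at 500 kHz moves tissue only about 17 nm, and the radiation pressure is a few pascals at most, acting on a thin shank damped by brain. That is far less movement than breathing and pulsation cause, so I doubt it would reshape either curve.

With fixed 200 µs pulses, your duty cycle runs from 0.6% to 90%, so describe the rising curve as a response to repetition frequency and dose together.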